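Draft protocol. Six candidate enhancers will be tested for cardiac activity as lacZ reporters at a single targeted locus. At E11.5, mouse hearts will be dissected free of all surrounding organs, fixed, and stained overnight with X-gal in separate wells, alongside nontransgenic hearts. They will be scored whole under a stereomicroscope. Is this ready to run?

Comments. The familiar concern about random insertion sites creating false patterns is met by the targeted locus.

Scoring unsectioned tissue can also mislead when a coloured neighbour carries stain that is overlooked or credited to the wrong organ. In intact embryos this probably explains why activity in the blood-rich liver, directly under the heart, can be missed until xylene-free sections are cut. That confusion requires the liver to be present. Here it is gone before staining begins, so blue tissue in the well belongs to the heart. The plan can run as written.

1. Stain and photograph the isolated hearts.
2. Score them whole against the controls.
3. Call cardiac activity when two independent embryos agree, and report positive over scorable counts.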